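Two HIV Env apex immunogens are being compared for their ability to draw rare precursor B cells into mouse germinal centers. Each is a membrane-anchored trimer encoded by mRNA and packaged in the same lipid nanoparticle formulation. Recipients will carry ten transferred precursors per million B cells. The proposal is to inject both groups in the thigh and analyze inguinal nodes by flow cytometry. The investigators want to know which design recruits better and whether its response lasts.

The measured quantity is 100 × donor germinal center B cells ÷ all germinal center B cells. Its value depends on how many precursors start out, how much intact antigen reaches them, and how well they compete once they bind it. To attribute a difference to the designs, the starting frequency and delivery should be held constant, using a route that works for both.

That last condition can fail when one arm is soluble apex trimer in Sigma adjuvant. Such protein may barely prime from muscle, and so needs intraperitoneal injection with a spleen readout. Here, however, both arms are mRNA in the same particles. Neither contains injected trimer protein, and muscle is an effective route for this format. The proposed matched comparison is therefore right, and an intraperitoneal group is unnecessary.

The steps follow from the quantities involved.

1. Fix the starting number by transferring the same cell preparation into both groups. Confirm the frequency in the spleens of spare recipients.
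2. Fix delivery by immunizing everyone 24 hours after transfer with 10 μg of mRNA-LNP in 100 μL total, divided between the thighs within approved volume limits.
3. Sample where that injection drains by collecting inguinal nodes. Use day 13 for recruitment and a separate day 42 cohort for persistence.
4. Gate germinal center B cells, identify the donor cells, and calculate the percentage for each mouse.
5. Establish that the counted cells recognize the apex by staining with antigen and epitope-knockout probes. They should bind only the former.
6. If either design appears negative, check epitope-specific serum IgG before accepting the result, since host germinal centers alone say little about the target epitope.
7. Compare the groups at each time point, treating each mouse as one replicate.

A reproducible difference then identifies the better mRNA immunogen in this mouse model, including any advantage in how well it is expressed.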